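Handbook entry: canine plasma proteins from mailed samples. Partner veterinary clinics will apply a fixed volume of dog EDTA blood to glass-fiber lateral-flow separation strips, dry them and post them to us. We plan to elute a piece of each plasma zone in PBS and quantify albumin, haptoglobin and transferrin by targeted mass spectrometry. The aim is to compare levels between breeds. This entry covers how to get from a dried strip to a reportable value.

1. **Map recovery before cutting study samples.** Load three strips from one dog's draw and store them as long as mailed samples. Cut consecutive 5 mm sections, elute in equal volumes and compare unnormalized total protein per area. Clean-looking plasma need not be uniform: with healthy human venous blood on one design, the first 5 mm beyond the red cells yields almost twice as much per area as the next 15 mm. Dog blood may need different distances.

2. **Fix the cut.** Exclude any high band and start one piece of constant size where recovery flattens, always measuring from the red-cell edge. The human cut, about 5 to 20 mm, is a starting guide. Matching area alone does not make pieces comparable.

3. **Measure total protein and normalize.** Multiply each response by the across-strip mean total, then divide by that strip's total. In the human system this more than halves replicate variation, so use it first here and confirm it on canine replicates.

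4. **Report raw and corrected values.** The correction would erase a true breed difference in total protein, so file both for every dog.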